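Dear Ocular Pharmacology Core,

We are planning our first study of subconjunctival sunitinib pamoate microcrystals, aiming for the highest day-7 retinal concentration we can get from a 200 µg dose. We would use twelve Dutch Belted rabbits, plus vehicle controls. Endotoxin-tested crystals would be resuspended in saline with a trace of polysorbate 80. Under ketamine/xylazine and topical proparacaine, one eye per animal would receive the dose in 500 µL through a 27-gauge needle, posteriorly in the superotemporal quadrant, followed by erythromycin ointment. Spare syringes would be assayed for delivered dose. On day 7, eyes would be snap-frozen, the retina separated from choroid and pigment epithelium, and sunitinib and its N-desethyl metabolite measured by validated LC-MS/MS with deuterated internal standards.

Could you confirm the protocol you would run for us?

Thinking about where each crystal goes, I start in the syringe, where it can settle in thin saline or lodge in the hub. The polysorbate should limit clumping, and your spare syringe assays should reveal a shortfall. Those assays, however, only tell me what leaves the needle.

The crystal then arrives under the conjunctiva in 500 µL, a large volume for one quadrant of a rabbit eye. It sits in a stretched bleb with a fresh needle track as an outlet. During the first minutes, it is still freely suspended and can wash back onto the ocular surface or spread away from the posterior sclera. Ointment application and blinking on recovery add pressure. Escaped crystals drain away with tears, and a week of slow release is lost with them. Low retinal levels could then look like poor penetration even though the syringes delivered everything.

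Would the extra fluid buy anything in return? It might widen scleral contact, but the saline should be absorbed within hours, while this poorly soluble salt must keep dissolving for days. I expect retained mass near the sclera to matter more by day 7. The same dose in 50 µL is only 4 mg/mL, a modest suspension that should pass through a 27-gauge needle, as your existing syringe assays can confirm.

Once dissolved, the drug meets choroidal blood flow and melanin. Pigment binding is a relevant barrier, so I would keep Dutch Belted rabbits. Drug-rich pigment could inflate the retinal result, but snap-freezing and separating the layers address redistribution and carryover, and the validated assay should handle matrix effects.

I would run your protocol with one change, giving the 200 µg in about 50 µL at the same posterior site. I am fairly confident that 500 µL creates an avoidable risk of reflux and dispersal, although I cannot predict how much the smaller volume will raise retinal concentration.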